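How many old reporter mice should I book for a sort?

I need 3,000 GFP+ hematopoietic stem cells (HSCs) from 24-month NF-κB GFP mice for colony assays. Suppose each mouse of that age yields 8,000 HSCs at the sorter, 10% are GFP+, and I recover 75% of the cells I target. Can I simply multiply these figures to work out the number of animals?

Yes. On your assumptions, each mouse supplies 8,000 × 0.10 × 0.75 = 600 collected GFP+ HSCs, and 3,000 divided by 600 is five mice.

The percentage becomes troublesome when people use it to compare basal signaling between ages. One NF-κB GFP line has proportionally fewer positive HSCs in old age, despite increases in endogenous pathway readouts measured apart from the reporter. For that question you would combine several readouts, such as Il6 mRNA and surface IL-6R and TLR4. Inducibility and replating tests would add information about the reporter without establishing what drives the decline.

Your aim, however, is to get green cells into a tube. The fraction that falls inside the HSC gate and above the GFP threshold is exactly what the sorter can collect, whatever makes it small. You need no extra signaling assays for this calculation. Just take both the yield and the percentage from old mice of your own line, with the gates you will sort on. Book five animals, plus your usual allowance for variation in yield.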